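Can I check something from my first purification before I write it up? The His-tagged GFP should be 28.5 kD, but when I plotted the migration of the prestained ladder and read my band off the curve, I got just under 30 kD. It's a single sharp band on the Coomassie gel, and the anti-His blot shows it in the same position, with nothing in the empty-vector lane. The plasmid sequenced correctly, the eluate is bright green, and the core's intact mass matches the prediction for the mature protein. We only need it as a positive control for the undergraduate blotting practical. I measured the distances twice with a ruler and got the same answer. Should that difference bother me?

No, that's about a 5% difference, which is normal for SDS-PAGE. Prestained ladders give only approximate sizes because the dye affects migration, and proteins vary a little in how they run. The intact mass is far more accurate and matches your prediction, so there's nothing to repeat.

You could write, "Purified His-GFP migrated as a single band at approximately 30 kD (predicted 28.5 kD), and its identity was confirmed by anti-His blotting and intact mass spectrometry." Freeze it in single-use aliquots and tell the students to expect a band at about 30 kD.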